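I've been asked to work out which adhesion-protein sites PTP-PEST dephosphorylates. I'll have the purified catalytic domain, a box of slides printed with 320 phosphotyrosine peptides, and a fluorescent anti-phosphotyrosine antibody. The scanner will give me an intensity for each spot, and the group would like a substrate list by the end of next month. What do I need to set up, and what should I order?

It's tempting to compare an enzyme slide with a buffer slide and hand over whatever goes dark. But that would be a list of places where less antibody bound, and I'm being asked about a chemical reaction. I need to see product, so HPLC time and soluble peptides go to the top of the order.

I also want a catalytic mutant. The inactive C267A form of XopH may give array hits despite doing nothing in solution. The evidence is limited and the cause unknown, so I'll let a mutant of my own enzyme show whether anything similar happens here.

That makes six slides, with two for buffer, two for PTP-PEST and two for the mutant. Extra spots wouldn't substitute for the second slides, since they can't expose slide-to-slide variation. Both proteins will go on at 10 µg/mL for 2 hours. I'll take loss as 1 − (treated signal / buffer signal) and count 70% or more as a hit everywhere, even when comparing the two buffer slides.

If that buffer comparison throws up hits, or my duplicates don't match, I'll work on staining and normalization before reading anything else. If the mutant keeps giving hits, I'll try a strip before staining, using 6 M urea and then 3 M for 20 minutes each, with the buffer slides handled alike. Getting the signal back would point to masking by bound protein. Not getting it back would send me to test the mutant prep for product in solution. If only the active enzyme gives hits, I can go straight on.

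For confirmation, I'll run the soluble hits next to a known substrate and a non-hit picked by random number. I'll use 0.5–50 µM peptide, stop samples at 1, 5, 15, 45 and 120 minutes with trifluoroacetic acid to 1%, and quantify both forms by HPLC.

The group will get the array hits labeled as candidates, and I'll mark a peptide as a substrate once its product peak grows in.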